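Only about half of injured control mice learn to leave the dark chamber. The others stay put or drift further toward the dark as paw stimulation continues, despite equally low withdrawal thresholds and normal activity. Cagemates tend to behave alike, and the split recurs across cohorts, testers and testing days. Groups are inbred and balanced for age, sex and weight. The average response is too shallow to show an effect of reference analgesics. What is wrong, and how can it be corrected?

My best bet is that you are pooling two sexes that respond differently. Cagemates share a sex, and balanced groups would reproduce a half-and-half split in every cohort. The task pits paw stimulation against fear of the light, so equally hypersensitive mice can make opposite choices. Females may fail under settings that work in males, halving the average, though how often and why is uncertain.

Replot your existing data as change from baseline in five-minute bins, labeled by sex and cage. Session totals can hide the split.

- If the split follows sex, treat drug results in the failing sex as inconclusive. Calibrate the task separately for each and power for a sex-by-treatment analysis. Try stronger or more frequent stimulation, prior training confined to each chamber, or dimming the light side to 50 to 100 lux.
- If cages differ within each sex, check rack lighting, fighting and handling. Equalize rack positions, tunnel handle for a week and spread treatments across cages.
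- If retreat increases with testing order within a cage, keep tested mice away from those still waiting.

Pilot the revised conditions with injured and sham mice of both sexes, then confirm that a nonsedating reference analgesic reduces avoidance. Pool only if injured controls of both sexes shift similarly toward the light. Don't discard nonlearners afterward, since a drug responder would look just like one.

If one sex still retreats, remove the light conflict by pairing stimulation with one of two equally dim, distinctly patterned chambers, or use analgesic conditioned place preference.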